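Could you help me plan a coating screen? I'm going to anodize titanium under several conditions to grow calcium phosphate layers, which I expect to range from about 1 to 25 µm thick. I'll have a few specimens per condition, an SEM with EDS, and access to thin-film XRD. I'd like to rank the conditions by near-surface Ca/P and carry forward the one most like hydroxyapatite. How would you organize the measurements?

Most people would lay the specimens flat, collect spectra from above, and keep whichever reads nearest 1.67. That can pick the wrong winner. Anodized coatings can read several tenths higher face-on than in cross-section, even when thick, so you could reject a mostly hydroxyapatite layer and keep one with none detectable. Base your ranking on polished sections, which agree better overall with XRD.

1. Measure a flat hydroxyapatite standard, and recalibrate if it is far from 1.67.
2. While the specimens are whole, record thin-film XRD patterns and face-on spectra from several areas at 12 kV.
3. Section a specimen from every condition, including any that seem too calcium-rich. A workable preparation is conductive epoxy mounting, wet grinding at 220 grit, and polishing with 9 µm diamond followed by 0.02 µm colloidal silica.
4. Run three line scans across each coating at 12 kV and 5,000–10,000×.
5. On thick layers, take three points per micrometer and calculate atomic Ca/P over the outermost 2 µm. On layers near 1 µm, take ten points per micrometer over the outermost 0.5 µm, bearing in mind that the beam samples beyond that window.
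6. Rank on those values, but let XRD decide whether hydroxyapatite is present. A mixed-phase layer can contain it and still read low in section.
7. Report both ratios. The gap might come from face-on spectra blending depths, or from calcium-rich residue lost in wet polishing, in which case sections would miss real surface calcium.

The mismatch is known on grade 4 titanium anodized in orange-juice electrolytes and measured at 12 kV. Its extent elsewhere is unsettled, as is the absolute accuracy of section ratios. Where your two views agree within scatter, you can use face-on EDS for that particular condition in future. Keep sectioning the others, and drop no condition on its face-on ratio alone.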